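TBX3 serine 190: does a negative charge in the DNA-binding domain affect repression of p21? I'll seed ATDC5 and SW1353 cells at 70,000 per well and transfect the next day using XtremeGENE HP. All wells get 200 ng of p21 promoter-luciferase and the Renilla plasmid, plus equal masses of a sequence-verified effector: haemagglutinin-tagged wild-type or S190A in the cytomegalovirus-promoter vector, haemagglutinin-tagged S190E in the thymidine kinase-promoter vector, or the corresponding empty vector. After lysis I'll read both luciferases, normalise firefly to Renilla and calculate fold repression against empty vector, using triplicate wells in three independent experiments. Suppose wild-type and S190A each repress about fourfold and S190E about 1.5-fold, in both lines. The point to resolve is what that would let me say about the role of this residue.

The tempting reading is that a negative charge at position 190 weakens repression, perhaps by disturbing DNA binding. That requires the three proteins to be present in comparable amounts. However, S190E is the only one driven by the thymidine kinase promoter, which is usually much weaker than the cytomegalovirus promoter, often by roughly tenfold or more. Equal plasmid masses will therefore probably yield much less S190E protein, and a fully active repressor at that lower dose could easily give 1.5-fold instead of fourfold repression.

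My controls do not separate these explanations. Renilla corrects for transfection efficiency, and the matching empty vectors correct for backbone effects on the reporter, but neither measures TBX3 abundance. Replicates and the second cell line repeat the same imbalance.

I should move S190E into the cytomegalovirus vector, titrate all three constructs and compare repression at matched protein levels on an anti-haemagglutinin blot. If S190E remains weaker, nuclear localisation and DNA-binding assays could establish why, although glutamate only approximates phosphoserine.

As designed, the wild-type and S190A comparison would show that the serine hydroxyl is not needed for repression under these conditions. The S190E result would not tell me whether negative charge affects p21 repression, because lower expression alone could explain it.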